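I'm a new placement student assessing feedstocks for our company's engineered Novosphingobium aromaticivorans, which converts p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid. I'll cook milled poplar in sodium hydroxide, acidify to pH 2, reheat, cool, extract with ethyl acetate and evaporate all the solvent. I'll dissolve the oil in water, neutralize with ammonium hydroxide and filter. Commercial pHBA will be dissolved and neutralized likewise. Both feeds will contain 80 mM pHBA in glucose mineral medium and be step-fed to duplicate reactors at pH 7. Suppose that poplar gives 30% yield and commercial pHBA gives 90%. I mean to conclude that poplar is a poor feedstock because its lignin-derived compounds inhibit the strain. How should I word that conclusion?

A drop from 90% to 30% is large, so duplicates that agree closely would make ordinary reactor variation an unlikely explanation. Both feeds contain the same pHBA concentration and both reactors run at pH 7, so substrate supply and acidity should not explain it either. Other poplar aromatics might be converted into product, but that would raise the apparent yield.

Naming the cause requires following everything else through your preparation. Poplar hemicellulose carries acetyl groups, amounting to a few percent of the wood's weight. Sodium hydroxide releases them as acetate, probably in several times the molar amount of pHBA. At pH 2, this becomes acetic acid, a good share of which enters ethyl acetate. Evaporation removes the solvent, which boils at 77°C, but acetic acid boils at 118°C and can remain in the oil.

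Now consider the neutralization. Every extra acid in that oil needs extra ammonium hydroxide, so although you treat both feeds alike, the poplar feed may contain much more ammonium and acetate. Repeated feeding could build these up enough to stress the cells, and holding pH at 7 does not remove them.

Lignin-derived phenolics can also inhibit bacteria, so your idea is reasonable. However, both explanations predict the same low yield, and your comparison cannot separate them. The distinction matters because a salt burden could be removed by changing the process, and your company might otherwise reject usable wood.

Write: "Poplar extract prepared by this method gave 30% yield, versus 90% for commercial pHBA, in duplicate reactors. The cause was not identified. Possible contributors include carried-over acetate, extra ammonium from neutralization and lignin-derived compounds, so these results do not establish that poplar itself is a poor feedstock." I am confident in that wording, while ammonium acetate remains a plausible but unmeasured risk.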